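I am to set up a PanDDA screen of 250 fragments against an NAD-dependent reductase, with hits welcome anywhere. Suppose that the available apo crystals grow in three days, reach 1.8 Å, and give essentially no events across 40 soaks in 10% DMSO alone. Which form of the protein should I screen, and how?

I'll be treating deviations across many observations as discoveries, and routine errors can overwhelm that kind of search. RNA aligners, for instance, invent splice junctions by splitting slightly mismatched reads between similar repeats. My equivalent would be loops that wander without NAD, flooding PanDDA with false ligands despite good resolution. That would call for co-crystallizing with saturating cofactor.

But such loops would have to vary between crystals whether or not fragments were present. They would therefore show up in the solvent-only set, and that set is quiet.

So I'll use the apo crystals as they are. I'll soak the library under the same solvent conditions, run PanDDA and inspect the event maps as usual.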